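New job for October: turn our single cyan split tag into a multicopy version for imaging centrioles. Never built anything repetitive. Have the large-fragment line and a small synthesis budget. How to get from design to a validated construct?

I'd have a three- or four-copy array synthesized and compare it with your single tag before going longer. Seven copies can be brighter, but are harder to build and likelier to disturb a crowded centriole.

- Check that your large fragment is the cyan version, since it determines the color in the usual 1-10/11 system.
- Keep your working tag and insertion site, separating copies with flexible linkers of about 5 to 15 residues.
- Encode every repeat and linker with different synonymous codons to ease synthesis and limit recombination. Add unique flanking cloning sites, and run the vendor's complexity check now. If it fails, assemble shorter pieces by Golden Gate.
- Clone in NEB Stable or Stbl3 at 30°C, digest about six colonies, and confirm by whole-plasmid sequencing.
- Express it weakly in your line alongside single-copy and untagged controls. Measure centriole intensity above local background in about 50 cells each, matched for cell cycle stage. Expect less than proportional gain.
- Confirm localization with a centriole marker, and check centriole numbers and aggregation over several divisions. Then knock it in if you need endogenous levels, and sequence the whole insert.

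Allow about a month, plus six to eight weeks for knock-in clones. If the array is barely brighter, try more large fragment before adding copies, since it may be limiting.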